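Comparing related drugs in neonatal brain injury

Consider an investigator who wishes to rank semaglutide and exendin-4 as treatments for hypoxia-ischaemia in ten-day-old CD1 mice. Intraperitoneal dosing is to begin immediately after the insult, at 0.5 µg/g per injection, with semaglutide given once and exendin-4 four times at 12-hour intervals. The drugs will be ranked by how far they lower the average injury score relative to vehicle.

An injury score arises from everything that a treatment does to the animal, both inside and outside the brain. Exendin-4 protects on this schedule and is not known to cause hypoglycaemia. A single injection of semaglutide, however, leaves pups hypoglycaemic by 30 minutes and still so a day afterwards. At 0.5 µg/g it fails to lower scores, and additional deaths should be anticipated. Low glucose is a possible, though unconfirmed, explanation for both outcomes. Equal doses thus give a misleading ranking.

The appropriate semaglutide regimen is one immediate intraperitoneal dose of 0.25 µg/g, accompanied by 2 mg/g oral glucose. Hypoglycaemia is then prevented, and the two drugs protect to a similar degree. The exendin-4 schedule needs no alteration.

The design should include an injured group receiving vehicle and glucose, a count of deaths in each group, and blood glucose measurements at 30 minutes, 2 hours and 24 hours. Where blood cannot be sampled, the investigator should still adopt the lower, supplemented dose and rank the drugs on that basis.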